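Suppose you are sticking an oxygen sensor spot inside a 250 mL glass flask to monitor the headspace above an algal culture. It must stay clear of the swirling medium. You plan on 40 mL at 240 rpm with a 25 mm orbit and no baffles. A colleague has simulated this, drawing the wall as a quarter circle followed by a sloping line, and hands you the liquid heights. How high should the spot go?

Trust those heights and you may drown your sensor. That quarter circle meets the slope at a kink. It shifts the wall less than a millimetre, yet can pull the predicted crest down by something like fifteen. Tweaking contact angle won't rescue you.

Have your colleague continue the arc through 90° + α, where α is the cone's lean from vertical. With corner radius r, the cone then starts tangentially at height r(1 + sin α). Rerun, allow three millimetres for remaining underprediction, and add clearance. The error's exact size is uncertain, so watch a real flask before gluing.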